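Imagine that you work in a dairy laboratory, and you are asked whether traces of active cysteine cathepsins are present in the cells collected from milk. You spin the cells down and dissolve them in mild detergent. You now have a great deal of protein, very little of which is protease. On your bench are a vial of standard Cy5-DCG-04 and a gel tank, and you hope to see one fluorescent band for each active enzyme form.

Hydrolyse the probe before it touches your extract. Give it one hour in 10 mM NaOH and 10% DMSO, then dilute it to 1 µM in extract buffered at pH 5.5. Why bother? The vial contains an ethyl ester, and with so little protease around, most bands it lights up can be bystanders. The free acid can be more selective, whereas adding more ester may just brighten the background. The evidence is only qualitative, so run both forms side by side, with and without E-64, and believe only the bands that E-64 competes.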